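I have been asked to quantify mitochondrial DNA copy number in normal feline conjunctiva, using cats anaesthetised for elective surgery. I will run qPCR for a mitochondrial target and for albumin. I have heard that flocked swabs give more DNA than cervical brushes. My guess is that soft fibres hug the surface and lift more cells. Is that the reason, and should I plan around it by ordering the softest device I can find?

I need to separate the effect from my explanation. The effect I can rely on: in healthy, anaesthetised cats, the small Copan FLOQSwab gives about 2.5 cycles' advantage in host DNA over a cervical brush. That is five to six times more on average, with little or no benefit in some animals.

My softness idea is only a possibility. The two devices also differ in size and construction. The swab may lift more cells, but the brush could lift just as many and lose them during an extraction designed for swabs. All I can conclude is that stiffer need not mean more DNA, so I have no grounds for shopping by softness.

Here is what I will do.

1. I will collect from uninflamed eyes with that particular swab, using a fixed number of strokes and a fixed contact time.

2. I will hold the swabs dry at −20 °C and extract them into 50 µL with the Maxwell 16 Buccal Swab LEV kit.

3. If I have to substitute our own extraction, I will first give 8 to 10 healthy cats the swab in one randomly chosen eye and the brush in the other. I will compare albumin Ct within each cat, since the spread between cats is about seven cycles. That can uncover a gap of around 2.5 cycles, though not a fine one. A clear swab win settles it, a clear brush win counts if the cats tolerate it, and otherwise handling and welfare decide.

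4. I will confirm that albumin falls within its quantifiable range in each extract. It is the scarcer target, so poor yield will hurt it first.

5. With both assays near full efficiency, I will calculate mitochondrial copies per diploid cell as 2 × 2^(Ct albumin − Ct mitochondrial).

I am ordering the FLOQSwabs and the Maxwell kit on the strength of their yield, and using them for every cat in the series.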